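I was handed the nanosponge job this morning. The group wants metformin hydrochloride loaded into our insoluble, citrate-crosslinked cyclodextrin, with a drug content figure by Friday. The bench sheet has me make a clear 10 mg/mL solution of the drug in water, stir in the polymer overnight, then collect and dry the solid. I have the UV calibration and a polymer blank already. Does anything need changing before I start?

Loading seems to depend on how much drug is dissolved, since only dissolved molecules can move into the network. With a barely water-soluble compound, that supply runs short, and I would soak the polymer in a concentrated ethanol solution and filter it off. But my metformin is already a clear solution at 10 mg/mL, so ethanol has no shortage to fix. The sheet also keeps the solid. I'll load from water as written, assay against the blank, and report 100 × drug mass / carrier mass, stating that denominator.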